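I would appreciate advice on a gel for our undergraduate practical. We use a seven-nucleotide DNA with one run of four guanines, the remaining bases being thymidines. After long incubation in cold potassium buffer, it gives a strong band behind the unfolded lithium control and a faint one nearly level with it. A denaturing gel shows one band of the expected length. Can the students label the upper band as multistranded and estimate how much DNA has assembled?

A native gel separates DNA by charge, size and shape, so a slow band can arise from association or from a slowly migrating fold within one strand. The second possibility matters for DNA with four runs of two guanines, where loop topology can put a monomer behind its unfolded form. Your strand has just one guanine run and is only seven bases long. It cannot form a quadruplex alone, so the ordinary reading holds and the upper band is multistranded.

Have the students run the potassium and lithium samples side by side in the cold, with potassium in the gel and running buffer. They should image below saturation, subtract the background, and divide the upper band's intensity by the sum of both bands. That estimates the fraction of strands assembled, provided that both forms are detected about equally, which is worth checking for your stain.

Ask them to report DNA concentration, potassium concentration and incubation time, since assembly depends on all three. You need no further experiments to justify the label.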